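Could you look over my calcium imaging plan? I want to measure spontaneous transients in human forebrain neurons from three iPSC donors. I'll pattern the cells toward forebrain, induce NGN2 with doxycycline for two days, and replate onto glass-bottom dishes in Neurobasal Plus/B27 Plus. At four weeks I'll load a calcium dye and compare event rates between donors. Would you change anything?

Calcium transients show that a neuron is active, but they don't reveal which brain region it resembles. Young NGN2 neurons replated directly into Plus shift toward a posterior identity despite forebrain patterning. They keep firing, so your movies could look convincing while you compare the wrong kind of neuron.

Keep your patterning and induction, but seed the dishes in standard Neurobasal with retinoid-free B27. A week in that medium largely prevents the shift and still gives active cultures. Move all three donors to Neurobasal Plus/B27 Plus seven days after replating.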